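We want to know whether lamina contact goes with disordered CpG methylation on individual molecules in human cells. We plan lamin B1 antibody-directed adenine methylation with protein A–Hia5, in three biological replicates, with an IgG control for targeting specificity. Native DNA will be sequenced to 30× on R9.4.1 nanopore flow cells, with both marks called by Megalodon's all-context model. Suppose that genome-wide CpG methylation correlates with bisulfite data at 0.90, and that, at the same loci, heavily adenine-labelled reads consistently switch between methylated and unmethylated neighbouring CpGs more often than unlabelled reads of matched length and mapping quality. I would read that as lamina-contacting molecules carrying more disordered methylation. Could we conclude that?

The conclusion requires that adenine labelling reports lamina contact, that the compared reads differ in no other relevant way, and that CpG calls are equally accurate on labelled and unlabelled molecules.

The IgG control addresses targeting specificity. Comparing the same loci removes the tendency of lamina-associated regions to be partially methylated, and matching length and mapping quality limits alignment artefacts. Replication guards against chance, although a systematic error would recur in all three samples.

Equal calling accuracy is less secure. An R9.4.1 pore produces a current that depends on roughly five or six bases at once, so a methyladenine near a CpG alters the signal used to call that cytosine. The name "all-context" means that the model attempts calls in any sequence context. It does not establish that the two marks are distinguished when they occur together. Hia5 methylates adenines with little sequence preference, so heavily labelled reads will contain many such overlaps, while unlabelled reads will contain almost none.

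The bisulfite correlation cannot exclude this interference. It compares averages over molecules, to which heavily labelled reads may contribute little, whereas switching is very sensitive to individual errors. With an independent error rate e, two neighbouring CpGs in the same true state appear different with probability 2e(1 − e). Raising e from 5% to 10% therefore raises apparent switching from 9.5% to 18% with no biological change. The IgG sample does not settle the matter either, since it should carry little dense labelling. Even discarding CpGs near called adenines is insufficient, because that relies on the calls in question.

Interference has not been measured here, but it predicts the same result as true disorder. Separating them requires DNA whose CpG patterns are fixed while its adenine labelling varies. Purified DNA from the same cells can be split, treated with free Hia5 or mock-treated, and sequenced and called identically. At matched loci and local labelling densities, any added switching is then technical.

The conclusion therefore cannot yet be drawn. Run this purified-DNA comparison, and associate lamina contact with disordered methylation only if the excess switching in the antibody-directed experiment clearly exceeds that caused by Hia5 treatment alone.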